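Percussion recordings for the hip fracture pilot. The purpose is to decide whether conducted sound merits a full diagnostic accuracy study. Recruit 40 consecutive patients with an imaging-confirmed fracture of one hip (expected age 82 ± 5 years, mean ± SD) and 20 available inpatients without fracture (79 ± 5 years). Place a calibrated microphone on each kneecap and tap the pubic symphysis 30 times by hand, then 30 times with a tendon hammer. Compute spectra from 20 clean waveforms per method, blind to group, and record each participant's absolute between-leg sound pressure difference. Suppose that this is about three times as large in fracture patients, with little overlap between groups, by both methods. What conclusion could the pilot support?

If a later accuracy study failed despite calibrated microphones, blinded analysis and agreement between tapping methods, the cause would probably be something that distinguished the pilot groups and affected both methods alike.

Age is one candidate, since the controls are three years younger. However, each participant serves as their own reference, so bone density, body size and tap strength largely cancel between legs. Age would have to triple the asymmetry over three years. The age distributions overlap extensively, so an age effect could hardly produce acoustic distributions that barely overlap. This explanation can be dismissed.

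A more credible candidate is that an injured leg differs in ways besides the break. It may be swollen and externally rotated, altering transmission or microphone contact, and the person recording can see this even if the analyst cannot. Small placement differences are unlikely to yield such consistent separation with two methods, while disruption of the bony path from pelvis to knee provides a direct physical explanation. Swelling and posture may contribute, but they are partly consequences of the fracture itself. Their importance is that a bruised, unbroken hip might share some of them.

That points to the likeliest source of later disappointment, which is patient selection. Confirmed fractures against general inpatients make an easier comparison than undisplaced or impacted fractures against painful hips after a fall. Accuracy will probably be lower in practice, but measuring that drop is the purpose of the full study, and it does not undermine a decision to run one.

The pilot would therefore support the conclusion that hip fracture is associated with markedly asymmetric sound conduction, detectable with either tapping method, and that a full diagnostic accuracy study is warranted. That study should enrol consecutive patients with suspected fracture, standardize leg position and test a prespecified threshold against imaging. The pilot would not itself establish clinical sensitivity or specificity.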